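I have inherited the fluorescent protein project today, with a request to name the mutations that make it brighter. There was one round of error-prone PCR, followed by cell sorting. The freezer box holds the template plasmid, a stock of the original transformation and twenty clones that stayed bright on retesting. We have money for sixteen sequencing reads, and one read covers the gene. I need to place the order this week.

The usual plan would be to read sixteen bright clones, align them to the template and rank mutations by count, but that rewards anything already abundant before sorting. A trace variant in the plasmid prep could have swept through a PCR or cloning bottleneck. I would then see it in every winner, each time with different companions, even if it did nothing.

Would rereading the template help? No, because Sanger can miss a minority under about 15–20%, and I need frequencies after library construction anyway.

So I'll order twelve bright clones and four picked blindly from the original transformation, grown on antibiotic alone. Four give me a 94% chance of seeing something carried by half the library, although I'd need more to argue that anything started out rare.

I'll collapse identical winners and keep silent changes in my table as clues to ancestry. Whatever appears in both sets gets marked as likely background, and clustered substitutions among the remainder go first. Then I'll make single mutants, including any shared change, in a verified single-colony parent and measure them against it in fresh cells. Candidates that disappoint get another try with the shared change added.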